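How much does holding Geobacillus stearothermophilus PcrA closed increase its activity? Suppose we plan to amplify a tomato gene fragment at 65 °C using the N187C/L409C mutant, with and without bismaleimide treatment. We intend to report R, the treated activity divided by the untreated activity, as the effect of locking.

Spontaneous disulfide formation already locks a fraction f of untreated molecules. Let locked and unlocked activities be L and U. Assuming additive activities and equally effective locks,

R = L/[fL + (1 − f)U] ≤ 1/f.

Recovering L/U therefore requires driving f toward zero. Dithiothreitol (DTT) breaks the disulfide, but amplification persists at 10 mM, and inhibition needs upwards of roughly 50 mM. Assay both aliquots of one preparation, equally dosed and limiting, in 0, 10, 50 and 100 mM fresh DTT. Report R where untreated enzyme is most inhibited and crosslinked enzyme is spared.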